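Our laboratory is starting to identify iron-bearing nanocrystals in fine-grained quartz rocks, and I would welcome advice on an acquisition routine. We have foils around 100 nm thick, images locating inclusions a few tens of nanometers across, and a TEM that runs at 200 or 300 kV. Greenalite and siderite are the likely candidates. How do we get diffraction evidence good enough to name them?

Build the routine around turning the surrounding quartz amorphous with the beam, which happens before either candidate loses its lattice. While crystalline, the host swamps the inclusion's signal and rediffracts its beams, creating extra spots that survive subtraction of the quartz pattern.

1. Calibrate on fresh quartz at 4.26 and 3.34 Å. Finish texture imaging and any defocused-probe valence measurements, because the change is permanent.
2. Record a reference pattern of the inclusion.
3. Irradiate everything within the selected area, beginning at imaging intensity. Increase it gradually if necessary, without fully focusing.
4. Stop when periodic checks show sharp inclusion spots and a broad 4 Å halo in place of quartz reflections.
5. Compare with the reference before tilting. New 2.97 and 2.53 Å reflections suggest breakdown to magnetite.
6. Orient and record several grains, treating any crystalline quartz that tilting introduces.

Edge-on greenalite must show both its 7.2 Å basal spacing and its superlattice near 23 Å. Siderite gives 3.59, 2.79, 2.35 and 1.73 Å. Check composition by X-ray spectroscopy.

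This routine rests on practical experience, so rehearse it on a dispensable grain.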